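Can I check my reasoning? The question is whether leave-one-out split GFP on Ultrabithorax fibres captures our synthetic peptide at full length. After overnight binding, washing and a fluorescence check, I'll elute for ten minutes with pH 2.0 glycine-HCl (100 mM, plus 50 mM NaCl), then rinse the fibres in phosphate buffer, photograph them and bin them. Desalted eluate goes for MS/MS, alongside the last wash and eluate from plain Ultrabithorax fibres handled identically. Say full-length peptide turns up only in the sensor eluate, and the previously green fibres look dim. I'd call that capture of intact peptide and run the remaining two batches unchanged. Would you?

The dim fibres could mean two different things. Acid may have released the peptide, or it may have unfolded the GFP so that fluorescence did not recover in phosphate buffer. Does your conclusion depend on telling these apart? It does not, because the evidence for capture is the peptide identified in the eluate. Lasting damage would matter if you were regenerating the sensor, but these fibres go in the bin.

Is all the peptide on a fibre held in the same way? Some could occupy the vacant strand position in GFP, some could stick to Ultrabithorax, and some could simply sit in trapped liquid. The last wash shows no detectable carryover of free peptide. Identically handled plain fibres address both sticking and trapping, and they yield none either. Together with the green signal before elution, this supports binding that depends on the sensor.

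What about the peptide itself? A synthetic preparation can contain truncated and deletion products, and a shorter species might restore fluorescence. That would undermine a claim resting on colour alone, but precursor mass and fragmentation identify the full-length molecule directly. Ten minutes at pH 2.0 is unlikely to cleave it appreciably, and cleavage could hardly create an intact peptide. Nor is the fusion protein a plausible source, since it lacks the strand being supplied.

Might the acid release only part of what was bound, or desalting favour some species over others? Either could happen, so the result does not give a binding yield or show that every captured molecule is intact. You are asking whether full-length peptide is captured, though, and incomplete recovery cannot undo a positive identification. Glycine and salt could suppress ionisation, but you remove them, and the peptide was detected.

Fibre batches may differ in how much working sensor they carry, which is what repeating the same procedure will show. Yes, I would call this capture of intact peptide and run the remaining two batches unchanged.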